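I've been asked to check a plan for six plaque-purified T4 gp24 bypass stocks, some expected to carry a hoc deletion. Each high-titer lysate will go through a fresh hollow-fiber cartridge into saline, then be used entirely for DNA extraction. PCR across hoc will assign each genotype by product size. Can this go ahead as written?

Some of these particles will meet a physical load while missing a normally unimportant component. Behavior in easy conditions is a poor guide once another challenge arrives: hamsters that stay active for weeks in the cold turn torpid when food also runs low. And T4 without both gp24 and Hoc can lose infectivity in hollow fibers, perhaps because the heads are less well supported. If I were comparing live yields, the deletion stocks could come out misleadingly low.

Here, though, I'm reading the length of a PCR product. Inactivated phage carries the same allele as live phage, and PCR needs only a trace of these lysates. Each stock is clonal, so selective loss can't shift a mixture of genotypes either.

I'll approve it unchanged: exchange, extract, amplify with the usual controls, and score the bands.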